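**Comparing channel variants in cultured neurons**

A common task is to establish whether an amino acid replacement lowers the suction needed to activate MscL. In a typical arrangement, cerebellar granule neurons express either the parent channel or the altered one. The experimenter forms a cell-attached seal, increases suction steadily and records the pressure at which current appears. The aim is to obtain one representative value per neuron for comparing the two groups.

The earliest value is often unsuitable. Fresh patches commonly produce partial responses, clusters of small events whose thresholds can conceal a large difference between variants. Cycle the suction to approximately 150 mmHg about ten times, with recovery intervals, to obtain full responses. These have greater amplitude, less noise and abrupt closure.

Classify traces blind to group and pressure, then compare per-neuron averages of full thresholds. Tabulate partial responses and nonconverting patches separately, because pooling dilutes the effect. The best cycle count is unknown, so verify that full thresholds have stopped changing.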